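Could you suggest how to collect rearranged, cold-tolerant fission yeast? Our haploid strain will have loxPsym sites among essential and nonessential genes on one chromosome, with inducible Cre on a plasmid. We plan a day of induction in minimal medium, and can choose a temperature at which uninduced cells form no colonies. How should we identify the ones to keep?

You'll be recovering survivors of a potentially lethal change, which favours cells that somehow dodge its consequences. Mycobacterial geneticists meet this when disabling the essential ESX-5 secretion system: the mutants they recover have unrelated membrane leaks that make it dispensable.

Your likeliest dodgers have lost or inactivated Cre, and could fill your collection with unrearranged strains. I can only suspect this in fission yeast, but in ethanol-selected budding yeast unrearranged colonies can predominate.

Don't accept an empty uninduced plate as proof of rearrangement. Integrate a marker that turns on when inverted between opposed wild-type loxP sites, verify switching, and select for it on the cold plates. Then measure the rearranged fraction by PCR across loxPsym sites in random colonies, sequencing a few negatives, and keep those with confirmed changes.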